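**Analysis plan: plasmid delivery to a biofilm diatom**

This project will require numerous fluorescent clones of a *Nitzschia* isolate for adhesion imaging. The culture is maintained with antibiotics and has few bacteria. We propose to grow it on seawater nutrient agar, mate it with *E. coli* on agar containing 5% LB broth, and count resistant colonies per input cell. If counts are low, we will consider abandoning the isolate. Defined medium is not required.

A quick rejection could blame the isolate for a shortfall caused by its growth plates. In antibiotic-maintained *Phaeodactylum tricornutum* CCMP 632, four days on agar with 5% LB before mating more than doubles cell harvest and colonies per cell. That gain is not established for our *Nitzschia*, but if it carries over, we would see under half the achievable yield.

We will first grow three plates with 5% LB and three without for four days, count the diatoms, and examine them for bacteria by microscopy. Suspensions matched for diatom density will be mated on LB-containing agar with a single donor batch. A control without donor must produce no colonies.

Bacterial overgrowth or reduced colony yield will mean using plain agar. Otherwise, an increase in cells or colonies will mean using LB, and a tie will permit either.

A reviewer might ask, "Why would broth help an alga, and do you need to know that first?" The cause is unsettled. LB might alter the diatom's physiology, or it might work through the accompanying bacteria. Our comparison measures the outcome in our own culture either way, so we will run it and judge the isolate on the better medium.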